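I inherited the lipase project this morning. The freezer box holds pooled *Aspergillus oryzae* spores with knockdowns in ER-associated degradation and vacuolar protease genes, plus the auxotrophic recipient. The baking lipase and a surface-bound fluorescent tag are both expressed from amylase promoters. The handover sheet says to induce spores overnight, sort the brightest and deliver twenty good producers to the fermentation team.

What would make one of these clones better? It would destroy less of its product. That probably counts most when the cell is loaded with lipase, and overnight germlings have barely started. I could follow the sheet perfectly and deliver twenty random clones.

So I need a lipase time course first, and I'll harvest on the steep rise, perhaps near day three. That means mycelium, which I can only sort by turning it into protoplasts.

My instinct is that the tag will leave with the wall. However, surface-targeted DsRed stays bright enough in *Trichoderma* protoplasts, so I shouldn't rule this out. Neither that nor the timing is established for my fungus. I'll check a pilot digest against autofluorescence, then see whether the pool has a bright tail that the identically treated parent lacks.

I'll filter, keep everything in 1 M sorbitol and sort gently. With roughly one in three regenerating, sixty wells would give twenty candidates. I'll fill more, since some won't secrete well. For the confirming lipase assays I need a marker-matched parent, because the auxotroph could flatter every clone.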